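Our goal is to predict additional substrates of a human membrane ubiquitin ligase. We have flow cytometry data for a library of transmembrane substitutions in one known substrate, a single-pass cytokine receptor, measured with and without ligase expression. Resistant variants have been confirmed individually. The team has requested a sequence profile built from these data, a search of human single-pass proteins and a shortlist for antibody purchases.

The search assumes that the ligase needs the native helix sequence. Resistant variants cannot establish this, because introduced residues can disrupt a segment that only has to be permissive. A profile built from them could rank proteins by a motif that does not exist. The search will therefore wait for the decision in step 3.

1. We will exchange the full hydrophobic segment for polyvaline of matching length, preserving the boundary anchors, both juxtamembrane regions and the cytoplasmic lysines. Surface expression must be comparable to wild type. Failed assembly or delivery will make the test uninformative.

2. We will record geometric mean staining with ligase (P), without ligase (M) and in receptor-negative cells (B). Susceptibility will be 1 − (log P − log B)/(log M − log B), compared with wild type and a resistant tail truncation.

3. If susceptibility is retained, we will treat the replaced side chains as dispensable and build no profile from them. Polyleucine will cover positions that were already valine. If susceptibility is lost, especially while another ligase still acts, we will pursue a sequence requirement.

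4. In either case, we will scan several residues on each side of the membrane, since a determinant may lie outside it.

5. We will assess helix positions using nonpolar and weakly polar substitutions. Candidates should tolerate almost none, with further effects three, four and seven residues away. Scattered hits that depend on the incoming residue will count as probable interference.

6. If the replacement resists, we will restore candidate residues to it and look for rescue, allowing that one residue may recover only a small fraction of the response.

Only positions supported by these tests will enter the profile. The shortlist will remain provisional, because these assays cannot demonstrate binding. Evidence on how often point mutants mislead is thin, so we will check our own receptor before ordering antibodies.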